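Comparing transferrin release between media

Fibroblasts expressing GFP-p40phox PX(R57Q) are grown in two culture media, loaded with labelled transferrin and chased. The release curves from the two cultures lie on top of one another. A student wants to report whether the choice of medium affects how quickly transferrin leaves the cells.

The usual approach is to compare release half-times, although these cannot reveal which route the cargo took. That flaw matters when an expressed probe sequesters PI3P, since even dim cells can lose their pericentriolar Rab11a compartment while releasing transferrin normally. The R57Q domain, however, does not bind PI3P, so that cause is absent here.

Proceed with the standard analysis. Subtract background, normalise each curve to its starting signal, and compare half-times across independent repeats. If they agree within experimental uncertainty, report no detectable effect of the medium on release rate.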